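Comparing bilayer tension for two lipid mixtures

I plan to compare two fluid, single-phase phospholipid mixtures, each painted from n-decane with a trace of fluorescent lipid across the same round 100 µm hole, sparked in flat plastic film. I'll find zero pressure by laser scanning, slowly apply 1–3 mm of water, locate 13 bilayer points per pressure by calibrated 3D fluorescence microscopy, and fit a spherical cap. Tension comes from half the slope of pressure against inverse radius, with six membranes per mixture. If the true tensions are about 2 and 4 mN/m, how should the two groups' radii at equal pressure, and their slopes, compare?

The fit assumes one radius describes the whole bilayer, so it is fair to ask whether it could curve differently along different axes. A fluid, single-phase membrane has isotropic tension, and uniform pressure gives it constant mean curvature. On a round, planar boundary that means a spherical cap. Bending stiffness and gravity are negligible at this scale. A sparked rim may have small irregularities, but the decane annulus smooths them and their influence fades inward. Hiding a twofold difference would take gross distortion, which your 13 points would reveal, and both mixtures share the same hole. Just keep the points off the annulus.

The decane also stays in the membrane and supplies a lipid reservoir at the rim. This helps you, because slow bulging draws in material at nearly constant tension instead of stretching a fixed patch. The values describe decane-containing films, but that is what you are comparing. Movement of the annulus changes the cap's footprint without invalidating a directly fitted radius.

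The fluorescent lipid can sensitise oxidation of unsaturated chains under illumination. At trace loading with modest scanning, a tension change approaching your 2 mN/m difference is unlikely, and it would show up as a radius drifting at fixed pressure. The flat film and water head add little else, since you establish zero pressure on the membrane itself.

With P = 2γ/R and about 9.8 Pa per millimetre of water, the 4 mN/m mixture should have twice the radius at every pressure. At 1, 2 and 3 mm, expect roughly 410, 200 and 140 µm for the 2 mN/m mixture, against 820, 410 and 270 µm. The bulges will be roughly 3–9 µm and 1.5–5 µm high, measurable with calibrated localisation and well short of a hemisphere. Both plots should be straight lines through the origin, with slopes near 4 and 8 mN/m, which halve to the true bilayer tensions.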